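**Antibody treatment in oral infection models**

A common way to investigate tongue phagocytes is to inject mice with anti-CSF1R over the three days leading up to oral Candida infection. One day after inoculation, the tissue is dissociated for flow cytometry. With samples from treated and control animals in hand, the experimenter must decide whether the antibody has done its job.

The appropriate criterion is disappearance of Langerin⁺ dendritic cells. Macrophage clearance, familiar from other organs, is misleading here because Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells remain about as numerous as in controls. CD64 is equally unreliable, being abundant on the tongue's Langerin⁺ dendritic cells.

Include trypsin in the collagenase digest to free intraepithelial cells. Resolve the live CD45⁺CD11c⁺MHCII⁺ compartment by Langerin and CD11b, distinguish Ly6C⁺CCR2⁺ newcomers, and compare bead-derived counts against infected, isotype-treated animals. This pattern has narrow experimental support, and other durations or tissues require their own measurements.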